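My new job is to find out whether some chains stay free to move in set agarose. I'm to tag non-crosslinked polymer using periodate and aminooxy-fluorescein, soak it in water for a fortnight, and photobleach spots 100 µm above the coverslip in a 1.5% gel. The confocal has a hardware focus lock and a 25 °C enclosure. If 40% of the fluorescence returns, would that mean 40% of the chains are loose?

Focus drift can fake a recovery, but the lock takes care of that. What bothers me is that I'd be watching a tag and drawing conclusions about its carrier, with only soaking to ensure that the two are joined. Gels can hang on to unattached molecules, probably by loose association, and those move on their own.

A fortnight in water can leave enough free fluorescein to explain the entire 40%. I would overestimate chain mobility, and might describe a loose population that doesn't exist.

So I need the purification that leaves no measurable mobile dye. I'll dissolve 150 mg in 20 mL DMSO, precipitate it with acetone, steep it overnight in 200 mL acetone, then rinse, dry and recast. Blank washes won't tell me whether it worked, so I'll bleach several spots beside a water-washed control, following each for 500 seconds and one for two hours. The purified spots should stay dark. If they refill, I'll repeat the purification before saying anything about chains.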